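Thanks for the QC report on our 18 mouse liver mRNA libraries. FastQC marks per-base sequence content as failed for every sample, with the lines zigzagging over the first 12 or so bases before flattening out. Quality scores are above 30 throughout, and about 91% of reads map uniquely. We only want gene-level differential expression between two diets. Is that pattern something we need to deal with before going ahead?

No, you can go ahead. That zigzag is normal for RNA-seq and comes from random hexamer priming, which favours certain starting sequences. FastQC fails it because it expects even base composition. The bases are real, and a bias shared by all samples largely cancels when you compare diets. Trimming them would only shorten good reads.

From here, I would do the following:

1. Count reads with featureCounts, using the strandedness setting that matches your kit.
2. Check a PCA plot for outliers, swaps and batch effects.
3. Run DESeq2 on raw counts at an FDR of 0.05, including batch and sex if they vary.

If collection times or fasting differed, account for that too, since both strongly affect liver expression.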